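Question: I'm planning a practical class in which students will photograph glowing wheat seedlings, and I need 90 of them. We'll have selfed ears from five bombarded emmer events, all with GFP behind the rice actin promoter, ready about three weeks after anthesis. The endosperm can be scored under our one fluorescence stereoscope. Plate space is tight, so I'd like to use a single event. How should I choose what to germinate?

Best answer: Sorting by endosperm would have you judging one tissue by looking at another. Two tissues can hold identical inserts and still differ in whether those are switched on, even when the promoter is called constitutive. Silencing of complex inserts or a difference in gene dosage may be responsible, but neither is established.

You would be looking at endosperm, and your students at what grows from the embryo. In your material the mismatch mostly runs the unhelpful way: about ten glowing endosperms yield nine glowing seedlings. Plating 100 won't necessarily get you 90, though. Many events lose almost nothing and a few lose everything, so you could hand the class entirely dark plates. Even an event with a tidy 3:1 endosperm ratio can disagree in its embryos.

Run a small pilot on all five before choosing. From the earliest ears, isolate embryos 20–25 days after anthesis, say thirty per event from positive grains and a few from dark ones. Keep track of which endosperm each came from, germinate for a few days, and tally the grains as positive in both tissues, endosperm only, embryo only or neither.

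Choose the event in which the largest fraction of positive endosperms gives glowing seedlings, and keep the runner-up in reserve. Divide 90 by that fraction, plate that many with some spares, and check the seedlings themselves before the class.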